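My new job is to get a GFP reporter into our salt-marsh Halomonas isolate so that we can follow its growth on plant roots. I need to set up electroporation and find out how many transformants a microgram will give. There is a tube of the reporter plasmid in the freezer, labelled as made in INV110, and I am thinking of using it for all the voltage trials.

INV110 is Dam⁻ Dcm⁻, and I shouldn't take that as an advantage. In Methylotuvimicrobium alcaliphilum, a plasmid can transform from ordinary TOP10F yet give nothing from such a host. My isolate might favour either source, and with only this tube I could spend weeks blaming the voltage. I need the same reporter made in TOP10F too. I'll pulse 1 µg of each in parallel on three occasions, include cells without DNA, and plate every cell. The host that keeps giving more colonies will supply the DNA for my voltage trials.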